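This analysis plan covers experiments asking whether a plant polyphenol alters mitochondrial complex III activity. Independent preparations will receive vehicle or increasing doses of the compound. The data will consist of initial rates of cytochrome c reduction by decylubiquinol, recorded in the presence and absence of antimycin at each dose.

We will plot the total rate, the antimycin-insensitive rate and their difference together in absolute units, and estimate each change from its own vehicle with confidence intervals across preparations. The difference alone can mimic inhibition despite dose-matched blanks, because redox-active compounds can drive a background that differs when the enzyme is blocked. A declining total over stable background will support inhibition. A demonstrably steady total over rising background will be reported as suspected nonspecific electron transfer, with inhibition unproven. Conclusions about catalysis will await an independent readout, such as oxygen consumption.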